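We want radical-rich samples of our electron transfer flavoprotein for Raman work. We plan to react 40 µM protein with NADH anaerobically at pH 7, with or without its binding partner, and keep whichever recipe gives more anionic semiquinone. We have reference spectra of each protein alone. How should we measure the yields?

Using those references would mean treating something measured in one setting as fixed in another. A fit cannot correct what you impose, so it distorts whatever remains adjustable. Models of remembered dot positions do this: told how many spots attract people's memories, they misplace the spots to suit the count.

You would be imposing the radical's spectrum and adjusting its concentration, so any dimming would read as less radical, and you might discard the better recipe.

Partner binding can indeed lower semiquinone absorbance while raising its yield. Titrate the flavoprotein anaerobically with dithionite to its maximum at 377 nm, add partner, and compare with the dilution-corrected sum of the separate spectra. Then freeze both recipes' endpoints and choose by electron paramagnetic resonance, calibrating double integrals against 5–80 µM semiquinone standards under identical, nonsaturating conditions.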